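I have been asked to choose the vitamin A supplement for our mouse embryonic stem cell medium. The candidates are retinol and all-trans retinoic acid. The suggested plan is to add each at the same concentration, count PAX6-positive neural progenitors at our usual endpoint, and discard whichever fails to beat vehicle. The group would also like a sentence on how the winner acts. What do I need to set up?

Normally I would compare them on one day, but that could confuse a slow supplement with an inactive one. Cells must oxidize retinol, through retinaldehyde, to make retinoic acid.

Kynurenine is my warning here. In GM-CSF-grown mouse M2 macrophages it does little at days 6–7, when its product quinolinate already works, yet raises CD206 and T-cell suppression by days 9–10. That response requires kynurenine 3-monooxygenase and kynureninase, and is presumably carried by quinolinate. Whether retinol lags in our stem cells is something I have to measure.

I will run vehicle, retinol and retinoic acid side by side, each with and without the retinaldehyde dehydrogenase inhibitor WIN 18,446. I will follow retinoic acid formation by LC-MS, then read PAX6 and viability at the usual endpoint and at a later one timed from that formation. The inhibitor must demonstrably lower retinoic acid in the retinol wells. If retinol then loses activity while retinoic acid keeps it, my sentence will say that retinol needs conversion. Both candidates stay on the list until the later count.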